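Dear student,

To learn whether resting protects cultured cells from stress, people compare cells classed as resting or cycling beforehand. Stress, however, sends many cycling cells into rest. These survive well and lift their group's average, so the protection looks slight until lineages are followed separately. One label can cover populations with quite different fates.

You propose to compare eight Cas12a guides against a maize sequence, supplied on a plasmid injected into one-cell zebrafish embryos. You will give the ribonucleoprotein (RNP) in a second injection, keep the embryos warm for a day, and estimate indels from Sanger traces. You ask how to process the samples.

Your label is "injected plasmid", and it covers both nuclear and cytoplasmic molecules. Just as the converted cells blur the survival gap, copies beyond the reach of nuclear repair would blur the gap between active and useless guides. You might blame Cas12a itself. Since you cannot follow molecules as one follows lineages, you must separate them physically.

With Cas9, cytoplasmic plasmid probably escapes editing, and whole-embryo extracts can conceal indels. I suspect Cas12a will fare similarly. Homogenise twenty embryos on ice, pellet them, then spin the resuspended pellet through 1 M sucrose at 5,000 × g for 8 minutes, twice. Extract DNA from those nuclei, and test the first supernatant too, which should be less edited. Begin with twice your genomic RNP dose, remembering that this figure comes from Cas9.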